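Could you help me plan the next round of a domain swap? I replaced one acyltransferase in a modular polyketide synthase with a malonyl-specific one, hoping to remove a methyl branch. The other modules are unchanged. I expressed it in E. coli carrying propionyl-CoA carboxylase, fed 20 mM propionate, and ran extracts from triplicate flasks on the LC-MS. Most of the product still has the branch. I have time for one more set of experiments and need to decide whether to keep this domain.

A product ratio measured in cells depends on precursor supply as well as selectivity: desmethyl/methyl ≈ module selectivity × [malonyl-CoA]/[methylmalonyl-CoA]. Your feed raises methylmalonyl-CoA, while regulation and fatty acid synthesis keep malonyl-CoA low. Even a good domain could give your result, so spend this round changing the supply.

1. Integrate Rhizobium trifolii matC and matB under lacUV5 at a neutral site. They import malonate and convert it to malonyl-CoA, and feeding malonate without them does little.
2. Grow the old and new hosts in rich defined medium to an OD600 of 0.6. Cool to 18 °C and add 0.1 mM IPTG and 20 mM propionate.
3. Give half the flasks of each host 20 mM neutralized sodium malonate, and harvest after six days.
4. Measure both titres and their molar ratio. Look for a rise in desmethyl titre that needs both the genes and malonate.

Base your decision on the supplemented flasks. The ratio can move over a hundredfold, although few domains have been examined this way. If yours barely moves, verify by LC-MS that malonyl-CoA rose before dropping it.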